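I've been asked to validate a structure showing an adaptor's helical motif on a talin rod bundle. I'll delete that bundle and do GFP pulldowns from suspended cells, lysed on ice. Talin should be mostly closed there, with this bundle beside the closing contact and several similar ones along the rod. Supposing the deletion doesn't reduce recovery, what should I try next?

My test presumes that a smaller protein can only do less. But regions of a folded assembly can suppress each other, and a cut may relieve that. Truncation mapping has its own version: a partial deletion can kill activity that returns when the entire region goes, possibly because the leftover piece was interfering.

In my case the bundle might help keep its relatives covered. Their binding could replace or exceed its own, and I would wrongly discard a good structure. Harsher washes wouldn't tell me which sites were responsible.

I should regard wild-type as a possibly suppressed baseline, since deleting a true talin site can increase recovery. Next I'll model the motif against each bundle in AlphaFold Multimer, calibrated with a known binder and non-binder. Then I'll test short fragments containing the original site, the best candidates and a predicted negative. If the original and others bind, I'll infer extra sites and retain the structure. Changing the motif's buried hydrophobic residues to alanine should abolish the deletion's binding. Opening remains a hypothesis, so before claiming it I'll test an independent activating mutation with and without the deletion.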